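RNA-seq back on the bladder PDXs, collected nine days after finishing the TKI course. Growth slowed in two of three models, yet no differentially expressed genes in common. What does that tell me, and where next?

It tells you little about whether the drug hit a common target. Intersecting gene lists loses real effects when replicates are few, and transcription may reflect recovery, regrowth or dependence on different pathways. But nine days isn't necessarily too late for phosphorylation. After weeks of dasatinib, targets can stay suppressed for one to three weeks without a shared RNA response. Your TKI may differ, so check existing tumors before dosing more mice.

I would proceed in this order:

1. Check that mouse reads were separated from human, then inspect PCA within each model for outliers, batch and necrosis effects.
2. Compare treated with vehicle within each model. Few changes suggest a faded RNA response or low power, while strong but different changes suggest distinct biology.
3. Correlate fold changes between the responders and run Hallmark GSEA on the full ranked lists. Look for shared pathways absent from the nonresponder.
4. If you have snap-frozen tissue, measure target and substrate phosphorylation by blot or phosphotyrosine mass spectrometry, against each model's own vehicles.
5. Revisit the growth curves. Resumed growth doesn't prove the target recovered, while continued suppression justifies staining for Ki-67, cleaved caspase-3 and fibrosis.
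6. If still unclear, run a short experiment with four or five mice per arm and time point, collecting two to four hours after dosing on day three, then after washout. Measure target phosphorylation, pERK and pAKT alongside RNA.

Include the nonresponder, since target inhibition without slowed growth points to bypass or lack of dependence. If more mice aren't feasible, treat organoids or fresh explants for 6 and 24 hours.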